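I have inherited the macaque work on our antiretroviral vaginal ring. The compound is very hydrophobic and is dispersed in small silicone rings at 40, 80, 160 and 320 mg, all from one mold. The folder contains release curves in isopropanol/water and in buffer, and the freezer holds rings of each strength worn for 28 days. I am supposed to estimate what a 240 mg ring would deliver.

My first impulse is to multiply the solvent curves by one conversion factor. But that assumes the silicone controls delivery. A macaque has very little vaginal fluid, and this compound could keep it saturated even while tissue absorbs drug. Beyond some loading, all rings would deliver about the same mass.

I will overlay the buffer curves, treating overlap as a warning only, since bottles saturate too. The freezer should settle it. Loading minus residual drug gives actual release. If the 160 and 320 mg rings lost similar amounts, far below their solvent release, and remain mostly full, that amount is my estimate for 240 mg.

For the time course, I will fit each solvent curve with a burst and two exponential pools, then divide both rates by (1 + γ), leaving pool sizes alone. Each strength gets its own γ, tuned to its mean 28-day loss. An interpolated γ can then slow a measured 240 mg solvent curve.

This approach rests on one human product, so I will check it by predicting a withheld middle strength.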